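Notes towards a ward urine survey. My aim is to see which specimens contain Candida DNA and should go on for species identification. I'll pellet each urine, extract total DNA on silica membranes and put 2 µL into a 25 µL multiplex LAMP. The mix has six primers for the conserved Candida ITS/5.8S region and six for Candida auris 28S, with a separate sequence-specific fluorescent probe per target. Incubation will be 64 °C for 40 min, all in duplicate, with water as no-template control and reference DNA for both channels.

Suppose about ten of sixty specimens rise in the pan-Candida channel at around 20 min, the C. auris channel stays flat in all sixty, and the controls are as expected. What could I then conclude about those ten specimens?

A rise at about 20 minutes is well inside the run and typical of real template amplification. One alternative is that twelve primers find something to amplify in bacterial DNA. A heavily infected urine could supply roughly millions of bacterial genomes per reaction, but bacteria lack the fungal 5.8S target. A false signal would require several primer sites to match in the right arrangement and the product to activate a sequence-specific probe. That is unlikely, and abundance alone does not overcome it. Related yeasts are more plausible cross-reactants at a conserved locus, but they are much less common in urine, and species identification will resolve them.

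Contamination during extraction would escape a water control added only at amplification. However, fifty negative specimens argue strongly against contaminated reagents, and about one positive in six is plausible on a ward. Occasional transfer between specimens remains possible but is unlikely to explain the group.

The two reactions also share nucleotides and polymerase. If another Candida outnumbered C. auris a thousandfold, it would have a lead of about ten doublings, roughly several minutes, and might deplete the mix before the minor target registered. This requires an uneven mixed population, so it limits the exclusion of C. auris without weakening the pan-Candida result.

The ten specimens can be reported as presumptively containing Candida DNA, with C. auris not detected, and all should go on for species identification. They most likely contain other Candida species, although a minor C. auris component is not excluded. The result does not establish viability or distinguish infection from colonisation or contamination at collection.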